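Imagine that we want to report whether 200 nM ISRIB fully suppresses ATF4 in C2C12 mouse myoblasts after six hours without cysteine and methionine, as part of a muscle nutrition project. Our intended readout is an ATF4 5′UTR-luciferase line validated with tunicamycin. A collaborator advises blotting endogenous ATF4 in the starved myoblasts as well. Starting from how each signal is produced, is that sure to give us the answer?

Without the blot, you risk reporting full suppression while induced ATF4 remains. In HEK293T cells starved this way, 200 nM ISRIB removes all of the weak reporter induction and only some of the protein induction, despite blocking both under ER stress. That holds for one construct, with light at seven hours and protein at five. It has not been established in myoblasts.

Yes, a blot detects residual ATF4, and it addresses your question provided that it resolves the induction in your cells. There is no guarantee that it will beat the reporter, since that advantage has yet to be shown in matched samples.

To see why it is the right measurement, write each signal as baseline plus induction. Then

inhibition = (starved − starved with ISRIB)/(starved − fed).

For luminescence, these terms describe luciferase accumulated in reporter cells. For a blot, they describe ATF4 itself in the harvested cells. A small luciferase denominator could conceivably obscure a remainder, or inhibition could vary with time or cell line. Under either possibility, a claim about myoblast ATF4 at six hours should use myoblast ATF4 at six hours.

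1. Harvest fed, starved and tunicamycin-treated (2 µg/ml) myoblasts, each with and without 200 nM ISRIB, in triplicate at six hours.
2. Quantify unsaturated ATF4 bands, normalise for loading and calculate inhibition.
3. To qualify the reporter too, apply the same design to the reporter line, measuring light and protein together.
4. Verify that ISRIB blocks the tunicamycin response in each readout, which shows that the drug is active.
5. Verify that starvation raises each signal enough to separate partial from total inhibition.

If the controls pass and the two inhibition values are similar, adopt the reporter for this line at 200 nM and six hours only. Otherwise, stay with the blot, and call the block partial whenever induced protein remains.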